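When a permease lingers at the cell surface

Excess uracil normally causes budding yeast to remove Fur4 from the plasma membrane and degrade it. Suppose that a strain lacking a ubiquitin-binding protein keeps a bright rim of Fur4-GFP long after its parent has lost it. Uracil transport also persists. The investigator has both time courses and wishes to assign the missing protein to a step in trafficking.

It is tempting to diagnose slow endocytosis, but a permease that enters normally and comes back produces the same rim. Cycloheximide separates these possibilities because it triggers Fur4 internalization while preventing detectable recycling.

First verify the block, which is established only under narrow conditions. In vps37Δ cells, induce Fur4-GFP with galactose for 90 minutes, chase with glucose for 20, and remove carbon for 60. Restore glucose with or without 0.1 mg/ml cycloheximide. Surface signal and uptake should return within an hour only without the drug, which is why recycling measurements must rely on promoter shutoff.

Next, treat mutant and parent cells bearing surface Fur4 with either 40 µg/ml uracil or cycloheximide for up to two hours. For the drug-treated cultures, plot percent initial uptake on a logarithmic axis against time. A shallower mutant slope indicates impaired internalization. Matching slopes, together with delayed clearance in uracil, favor increased recycling, although a subtle entry defect remains possible.

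Since the triggers differ, also check that surface ubiquitination is normal and that the deletion does not increase an ESCRT mutant's sensitivity to 5-fluorouracil.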